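Can two samples give the same reading and contain different amounts? Germ-free mice have an enlarged gut pouch, whose contents a body scanner appears to score partly as fat. They can therefore scan like ordinary mice while actually being leaner.

Likewise, chromosome-end fragments from mice and humans can run together on a gel although the mouse telomeres are shorter, because mouse fragments bring along more non-telomeric DNA. In each pair, a second contributor makes up the shortfall.

**Practice problem**

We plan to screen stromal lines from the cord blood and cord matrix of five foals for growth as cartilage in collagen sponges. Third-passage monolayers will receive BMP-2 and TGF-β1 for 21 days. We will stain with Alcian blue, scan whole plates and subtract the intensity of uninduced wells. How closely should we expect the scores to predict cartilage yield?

A whole-well signal adds up every source of colour, so a sample short of the desired one may still score well.

- Blue intensity matches scanned fat or fragment length.
- Extracellular matrix matches true fat or telomere.
- Intracellular stain matches gut contents or extra DNA.

Expect false positives. Poor lines can turn about as blue as good ones while keeping the stain within their cells, and subtracting controls leaves any cellular staining that induction brings. Limited evidence makes cord matrix lines the likelier offenders.

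Score position ahead of intensity. At 10× and 20×, with phase contrast for outlines, sort coded fields into unstained, intracellular, extracellular and mixed. A practical but unvalidated score is the fraction of induced fields containing blue matrix minus the fraction in controls. Treat differences within replicate scatter as ties, and keep any line that reproducibly gains extracellular matrix, whatever its origin.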